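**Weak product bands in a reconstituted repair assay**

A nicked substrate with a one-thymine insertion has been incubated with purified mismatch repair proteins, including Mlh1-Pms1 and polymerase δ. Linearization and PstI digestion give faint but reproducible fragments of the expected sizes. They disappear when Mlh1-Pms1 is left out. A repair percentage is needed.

**Possible cause:** PstI nicks the unrepaired site's insertion-free strand. A nearby Mlh1-Pms1 nick opposite it creates false product, which endonuclease omission hides.

**Action:** Leave out polymerase alone, keeping Msh2-Msh6 and all other components. Score each lane as 100 × fragments / (fragments + full-length linear DNA). Subtract this control from the complete reaction to estimate repair, and report both numbers.

**Caution:** Do not subtract a reaction lacking Msh2-Msh6, where polymerase δ strand displacement can increase. Check mispair dependence with binding-defective Msh2-Msh6(F337A), which still suppresses displacement.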